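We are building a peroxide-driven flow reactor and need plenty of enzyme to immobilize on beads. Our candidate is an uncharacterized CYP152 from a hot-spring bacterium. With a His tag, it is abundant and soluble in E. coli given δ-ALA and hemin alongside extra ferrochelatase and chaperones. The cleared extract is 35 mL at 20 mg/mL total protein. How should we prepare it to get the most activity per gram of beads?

Give the extract 14 mg of hemin, which is 0.02 mg per mg of total protein, and wait 16 hours before spinning, nickel purification and desalting. Culture supplements can leave an abundant CYP152 only about half loaded, so going straight to the column risks covering your beads with inactive apoprotein. Supplying heme after lysis can bring loading to roughly three-quarters and increase holoenzyme recovery by about half. Your homolog is untested, so also purify a small untreated share, and compare heme per protein and total activity before coupling.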